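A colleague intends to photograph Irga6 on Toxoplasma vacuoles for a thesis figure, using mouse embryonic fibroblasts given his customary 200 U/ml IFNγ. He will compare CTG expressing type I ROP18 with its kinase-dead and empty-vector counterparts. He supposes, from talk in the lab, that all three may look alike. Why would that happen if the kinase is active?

He is right to expect similar pictures. In this system, ROP18's reduction of Irga6 becomes visible only when IFNγ is below about 3 U/ml. The reason is unsettled. Plentiful Irga6 may outstrip the kinase, or ROP18 may need partners from a virulent strain to cope with strong induction.

The remedy holds either way. He should build the figure around 0.3 U/ml, where the gap is widest, and show 200 U/ml next to it. Since depleted vacuoles can still look positive, he should plot individual vacuole intensities beside the percentage coated for all three lines.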